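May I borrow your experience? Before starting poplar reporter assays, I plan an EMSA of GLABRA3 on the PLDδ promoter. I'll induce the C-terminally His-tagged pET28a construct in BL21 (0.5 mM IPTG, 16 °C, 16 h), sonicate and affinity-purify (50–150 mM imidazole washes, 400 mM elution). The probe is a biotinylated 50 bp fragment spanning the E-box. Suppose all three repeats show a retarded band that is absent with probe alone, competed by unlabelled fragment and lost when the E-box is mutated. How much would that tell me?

I first ask whether something other than GLABRA3 could cause the shift, since a single nickel purification can retain E. coli proteins. A contaminant would have to survive washes of up to 150 mM imidazole and also depend on this particular E-box. Ordinary sticky DNA-binding proteins would shift the mutant too, whereas E-box recognition is just what I expect of a bHLH protein. I therefore think contamination an unlikely explanation, and an anti-His supershift would confirm the identity if needed.

I also wonder about aggregated protein or carried-over elution buffer trapping the probe. Neither should produce a retarded band that is both competed by unlabelled DNA and abolished by changing the motif. Binding to the biotin fails for the same reason, since the labelled mutant carries it too.

I would take this as good evidence that recombinant GLABRA3 binds this PLDδ promoter fragment directly and sequence-specifically in vitro, requiring the E-box but no plant partner under these conditions. It would not establish affinity, occupancy in poplar chromatin, or whether binding activates or represses transcription. That is a sound basis for proceeding to reporter assays comparing the wild-type and E-box-mutant promoters, each with and without GLABRA3.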